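How can something happen and still be scored as a failure? In yeast, we detect one kind of DNA repair by letting it rebuild a nutritional gene, then asking for growth without that nutrient. Certain mutant colonies don't grow, although sequencing shows a perfect repair. Nobody knows why.

Or take Theileria, a parasite that makes white blood cells proliferate. Screen drugs by whether the cells stop, and you'll discard some that substantially lower the parasite load. Perhaps the remaining parasites keep proliferation going. You find those drugs by counting parasite nuclei.

The biology differs, but each measurement sits one step downstream of its subject, and that step isn't guaranteed.

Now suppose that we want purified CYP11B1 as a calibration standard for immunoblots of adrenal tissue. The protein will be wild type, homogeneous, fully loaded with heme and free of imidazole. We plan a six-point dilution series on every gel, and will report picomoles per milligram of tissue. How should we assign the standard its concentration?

Most of you would reach for the CO difference spectrum. But that signal lies downstream of reduction, as yeast growth lies downstream of repair. And it is a fact about CYP11B1 that dithionite reduces only part of it, even with saturating substrate. Each standard band would contain more enzyme than we thought, so every tissue value would come out too low.

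Our version of counting the parasites is to observe the ferric enzyme itself. Dilute to about 1 µM, add 400 µM 11-deoxycorticosterone, and make sure that the peak shifts fully to about 392 nm. Then calculate from A393, using 96 mM⁻¹ cm⁻¹.

Unlike the yeast geneticists, we know which step fails, and we can fix it. Give a second aliquot 5 mM Cymal-5 instead of steroid, then dithionite and CO. Check in the absolute spectrum that the 448 nm peak has wholly replaced the ferric one, and compare the two estimates. If ferric enzyme remains, assign the standard its 393 nm value.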